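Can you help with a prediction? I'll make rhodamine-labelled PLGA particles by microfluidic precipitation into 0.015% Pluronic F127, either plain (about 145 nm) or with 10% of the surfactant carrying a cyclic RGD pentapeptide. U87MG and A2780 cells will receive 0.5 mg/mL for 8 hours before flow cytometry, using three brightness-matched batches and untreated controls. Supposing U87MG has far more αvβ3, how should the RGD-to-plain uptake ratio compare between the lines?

Your ratio is a useful comparison because it largely cancels each line's general appetite for particles, and brightness matching removes the main optical bias. After subtracting autofluorescence, what remains should mostly reflect the added peptide.

The peptide could change size or charge and so alter uptake without any receptor. However, it is a small, nearly neutral addition to only a tenth of the surfactant, so I would expect little change in either. Both lines also receive the same particles, so a physical difference would have to favour U87MG selectively to mimic targeting. That is less likely than integrin binding, and routine size and zeta potential measurements would expose a large shift.

Free RGD-surfactant could also compete for receptors. Your precipitation solution contains roughly 12 µM F127, so about 1 µM carries peptide before any dilution or washing. That could blunt the effect if it were all carried over, but multivalent particles bind much more avidly than single peptides, so it is unlikely to reverse the order. Pelleting and resuspending the particles would remove most of it.

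I would expect a higher RGD-to-plain ratio in U87MG, clearly above one, with A2780 closer to one. A2780 may still gain a little through other RGD-binding integrins. The difference will probably be smaller than the difference in αvβ3 abundance, since eight hours at 0.5 mg/mL allows considerable nonspecific uptake. Your numbers will describe cell-associated particles, including both surface-bound and internalised ones.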